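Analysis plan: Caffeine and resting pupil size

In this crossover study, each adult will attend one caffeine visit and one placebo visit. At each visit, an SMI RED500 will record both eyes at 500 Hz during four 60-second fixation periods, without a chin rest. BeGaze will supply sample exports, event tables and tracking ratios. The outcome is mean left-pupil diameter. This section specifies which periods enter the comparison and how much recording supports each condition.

Inclusion will rest on left-eye coverage counted from raw samples, with the tracking ratio serving only as a preliminary filter. SMI does not count blink-labeled time as lost and apparently sets no upper limit on blink length. A nearly perfect ratio can thus conceal the absence of a third of one eye's data.

Before smoothing or interpolation, we will count left-eye samples that have a positive diameter and lack a blink label. Dividing by 500 gives measured seconds, and dividing those by 60 gives coverage.

Periods containing a blink longer than 5,000 ms will be excluded. Because short gaps accumulate, we will also set a coverage minimum from the pooled distribution before unblinding. We will then remove 100 ms before and after each blink, complete cleaning, and recount usable seconds.

For each condition, we will report exclusions by rule and the median and minimum measured and usable seconds in retained periods.

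Evidence for this problem is limited and comes from the RED250. We will therefore plot coverage against the ratio and inspect both eyes' labeled traces wherever they diverge. Long or one-eyed gaps will suggest tracking loss.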